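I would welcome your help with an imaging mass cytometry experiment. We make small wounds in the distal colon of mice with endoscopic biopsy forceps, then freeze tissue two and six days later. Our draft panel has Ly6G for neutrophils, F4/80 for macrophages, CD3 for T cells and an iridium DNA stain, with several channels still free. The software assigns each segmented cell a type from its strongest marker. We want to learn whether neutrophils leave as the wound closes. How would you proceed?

Ly6G signal in these images will arise from two sources: neutrophils and distal absorptive colonocytes, which express it strongly even in uninjured mice. Your software would give both the same label. As epithelium covers the wound, neutrophils could appear to persist when they have actually left.

The essential change is to identify neutrophils independently and exclude epithelium. Subtracting an unwounded baseline will fail because the amount of epithelium changes during repair. Tighter cutoffs and isotype controls cannot correct for expression that is real.

1. Give two free channels to neutrophil elastase and E-cadherin, keeping iridium for nuclei. Myeloperoxidase is a fallback, but it also marks some monocytes. Do not depend on S100A8 or lipocalin-2 alone, as inflamed epithelium can make both.
2. Test healthy proximal, healthy distal and inflamed wound tissue. Keep Ly6G in this run, expecting strong distal epithelial signal and little or none proximally. The evidence comes from small numbers of female BALB/c mice, so confirm it with your strain, clone and fixation.
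3. Place and sample all wounds at the same distance from the anus.
4. Have the software assign epithelial cells before anything else. Accept a neutrophil only if it has elastase and lacks E-cadherin. Check a subset for ring-shaped or lobed nuclei, using fluorescence with DAPI on an adjacent section if resolution is limiting.
5. Manually score neutrophils within epithelium or crypt abscesses, where signal spills between neighbours.
6. Using equivalent regions around each wound, divide each animal's neutrophil total by the length of muscularis mucosae examined, tracing its expected line across any biopsy gap. Oedema makes area a poor denominator.
7. Validate the output, as this counting scheme has no established benchmark. Unwounded distal tissue should yield almost no neutrophils. Ribbons of Ly6G along the surface or crypts point to colonocytes, and your figure legends should identify them that way.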